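This method is for monitoring the mechanical state of an epithelium sealed inside a vacuum-stretched PDMS chip. Judging by stiffness alone badly understates the tissue's contribution. Mature Caco-2 epithelium, grown under flow and cyclic stretch to about 80 µm thick, does not detectably change static stretch, yet it lengthens the recoil time constant by about half, from roughly 0.7 s to 1 s. To detect such tissue mechanically, measure recoil time instead of stiffness.

The attached layer causes the delay, which disappears when the layer is removed and shrinks progressively during amoebic damage. The delay probably reflects how well the tissue is linked together, for example by cell junctions, although it could instead track how much cell and matrix material remains attached.

One way to measure it is to confirm that steady strain is linear in pressure, hold about 10% stretch (−700 mbar in an Emulate S1 chip), then release abruptly and film. Ten or more frames per second for at least five seconds is a reasonable starting point. Stretched tissue moves out of focus, so focus on the resting plane and capture the last part of recovery. Track membrane pores to obtain crosswise strain relative to rest, which decays as exp(−t/τc). Fit ln(strain) against time, and take the retardation time τc as −1/slope. For a cell-free baseline, remeasure the same spots an hour after adding trypsin, with the cells flushed out. This destroys the culture, so do it last.

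Results differ between labs, so check the effect yourself. With pneumatics fixed, time repeated releases in three or four mature chips before and after a sham flush and then trypsin, treating a coated cell-free chip alike. If only cell removal shortens τc beyond the scatter, confirm that τc follows graded damage of the kind you study, using junction imaging or permeability as the reference.

Healthy Caco-2 tissue gives steady readings for at least two hours, but include an untreated chip throughout each experiment. Take a new baseline whenever the chip design or tubing changes, and repeat the check before relying on τc for primary cells, flat or immature monolayers, or mild damage.

Static stretch remains right for calibrating applied strain, and standard assays remain right for questions specifically about junctions or barrier function. By default, run the check, then try τc against its cell-free baseline as your first contact-free indicator of integrity, keeping to the standard assays if the check fails.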